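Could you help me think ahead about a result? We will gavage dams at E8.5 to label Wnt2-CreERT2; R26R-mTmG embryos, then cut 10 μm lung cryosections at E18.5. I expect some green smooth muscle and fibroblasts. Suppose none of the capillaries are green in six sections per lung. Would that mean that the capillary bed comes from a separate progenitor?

It would mean only "not detected." This lineage does produce capillary endothelium, but mTmG labels it sparsely and can miss it. After the same pulse, R26R-EYFP typically labels over ten times as many lung cells. Low reporter efficiency would be a likely explanation for your empty capillaries, though sampling, imaging or induction could also be responsible.

Begin with your own tissue. Cut 150 μm slices, stain for endomucin and search the distal lung by confocal microscopy. This reveals labeled endothelium even with mTmG.

If your slices still look empty, cross the driver to EYFP/mTmG mice, so that littermates inherit one reporter or the other. Pulse two or three litters and leave another uninduced to check for leak. Count total labeled cells by flow cytometry with separate GFP and YFP filters, and count labeled capillary cells with matched imaging.

Capillary label with EYFP alone, given clean controls, means that mTmG missed the fate. Label with both, but less with mTmG, means that it underlabels. Set the separate progenitor model aside and cut the thick slices first.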